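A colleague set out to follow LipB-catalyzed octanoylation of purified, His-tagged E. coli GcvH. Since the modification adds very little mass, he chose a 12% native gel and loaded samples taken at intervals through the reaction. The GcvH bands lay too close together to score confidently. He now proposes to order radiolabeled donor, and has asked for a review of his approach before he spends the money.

The order can wait until he has tried a 12% SDS gel. His choice rested on the expectation that adding 126 Da to roughly 16 kDa would cause an imperceptible upward shift under denaturing conditions. In fact, octanoyl-GcvH forms its own band beneath the apo protein, with clearer separation than a 12% native gel provides. Mass is misleading here because small acidic proteins take up SDS poorly, although exactly why acylation speeds this one up is unknown.

I recommend repeating the work as follows.

1. Prepare 25 µM GcvH and 75 µM octanoyl-CoA in 50 mM Tris-HCl, pH 8.0, and 200 mM NaCl. Start the reaction at 30 °C with 5 µM LipB.
2. Withdraw closely spaced samples during the first 30 minutes and a last one at two hours. Stop each immediately in SDS loading buffer at 1× final, and freeze it at −20 °C.
3. Tune the loading and running time on a blend of apo protein and the last sample until the doublet is clean.
4. Run the series on 12% SDS-PAGE, assigning bands from apo and enzyme-free lanes instead of the markers. If octanoyl-ACP is ever used as the donor, give it a lane of its own, since E. coli ACP appears near 18 kDa and can pass for GcvH.
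5. Calculate conversion within each lane as lower / (upper + lower), leaving out LipB. The readout is only established qualitatively, so check its response with defined mixtures.
6. Stop a few parallel samples in 0.1% trifluoroacetic acid and separate them on a C18 column with an acetonitrile gradient. Integrate at 220 nm, taking the earlier of the two peaks as apo-GcvH. Rely on HPLC for kinetic constants, and verify the product by intact mass.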